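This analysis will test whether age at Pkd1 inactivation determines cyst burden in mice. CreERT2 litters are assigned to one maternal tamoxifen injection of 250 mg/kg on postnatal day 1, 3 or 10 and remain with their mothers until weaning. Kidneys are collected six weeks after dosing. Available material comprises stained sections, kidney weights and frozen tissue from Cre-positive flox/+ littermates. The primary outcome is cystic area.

The same maternal dose reaches pups of different ages, so the arms may differ in measured deletion by tenfold or more, well beyond growth. Because that expectation has limited support, Pkd1 deletion will be quantified separately in each arm.

Inside/outside copy ratios can miss deletion when excised circles remain. All arms will therefore also undergo calibrated recombined-junction digital PCR. Day 10 assays will be sized for 1% deletion or less, with wells merged to at least 100 positives. Cyst differences will be ascribed to age only between arms with comparable deletion.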